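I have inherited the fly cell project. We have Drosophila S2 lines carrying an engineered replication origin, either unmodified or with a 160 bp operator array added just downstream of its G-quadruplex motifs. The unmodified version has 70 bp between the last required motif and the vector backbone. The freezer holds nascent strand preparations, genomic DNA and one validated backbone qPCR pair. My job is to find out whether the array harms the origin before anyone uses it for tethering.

My first instinct is to use the validated pair, but the array pushes its target 160 bp further from the motifs. I cannot count on long strands to flatten the peak. A shift that small can change signal roughly twofold, so the shorter, unmodified origin could win on position alone.

I need equal distances instead. Starting at the last motif's 3′ end and following the G-rich strand downstream, I will aim for amplicon midpoints at 330 bp, give or take 20. That means 330 − 70 = 260 bp into the backbone without the array, and 330 − 230 = 100 bp with it.

Different primers bring different efficiencies, so I will calibrate each insert-specific pair on its line's genomic DNA. I also need a strong endogenous origin from each preparation as reference, a copy-number adjustment and a background site about 5 kb off.

Evidence for the effect's size is slim and comes from chicken cells. I will therefore run every pair on at least two clones of both versions and plot signal against distance. If the array moves or spreads initiation, no single amplicon will settle this.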